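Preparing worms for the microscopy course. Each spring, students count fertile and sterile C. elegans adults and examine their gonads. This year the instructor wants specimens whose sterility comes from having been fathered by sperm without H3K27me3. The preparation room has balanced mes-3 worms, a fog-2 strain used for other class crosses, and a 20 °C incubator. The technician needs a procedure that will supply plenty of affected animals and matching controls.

1. Obtain or build mes-3(bn35)/hT2-GFP; fem-2(b245ts), and keep it at 15 °C. The class fog-2 strain could leave students with only fertile worms, because the defect reportedly depends on mothers being both mes-3 heterozygotes and fem-2 homozygotes.
2. Move L4 hermaphrodites to 24 °C a generation early, and collect their GFP-positive daughters. Check that these make no self-progeny, which would contaminate the specimens.
3. Collect males from the same stock grown at 15 °C. Nonfluorescent males supply unmarked sperm, and their fluorescent brothers supply marked sperm.
4. Book a 15 °C incubator for mating and all offspring growth. This temperature is known to work, and extra warmth may not help.
5. Sort adult hermaphrodites by GFP so that students compare like genotypes. With unmarked sperm, expect sterility in most heterozygotes and nearly all homozygotes. Controls should be largely fertile.
6. Rehearse three times before term. Evidence for the background requirement is thin, so try any shortcut beside this recipe.
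7. Put the maternal genotype and temperatures on the handout, because the demonstration does not establish what wild-type worms need.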